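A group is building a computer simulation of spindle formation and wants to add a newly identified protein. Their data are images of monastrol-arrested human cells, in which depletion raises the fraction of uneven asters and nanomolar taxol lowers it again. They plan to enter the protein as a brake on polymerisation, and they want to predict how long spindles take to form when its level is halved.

The prediction depends on the sign of the protein's effect, so consider whether the images contain that sign.

Let d be the change in assembly caused by depletion. Removing a brake gives d > 0, and removing a promoter gives d < 0. An aster's shape emerges from many microtubules growing and shrinking, and either disturbance may leave it uneven. Taxol damps these dynamics and may restore symmetry in either case. The observations therefore fit both signs, and guessing could reverse the prediction.

It follows that the group needs readouts that move oppositely for the two signs. In cells, measure prometaphase spindle volume V during rewarming after an hour on ice. Compare V(t) − V(0), and inspect V(0) too, since surviving remnants can hasten recovery. Losing a promoter should slow regrowth. In vitro, adding that promoter should increase tubulin assembly or cold survival. Fix the sign when both approaches agree. A plus-end velocity parameter additionally requires mitotic EB3 tracking.

The two-sign premise has thin support, and findings vary among laboratories, so use these measurements to test it in the cells being modelled.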